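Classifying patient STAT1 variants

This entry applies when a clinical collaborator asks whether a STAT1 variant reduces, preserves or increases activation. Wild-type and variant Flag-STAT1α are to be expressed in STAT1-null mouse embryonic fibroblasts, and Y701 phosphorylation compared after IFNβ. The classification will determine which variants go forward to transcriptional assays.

1. Request patient and healthy control cells. Where available, measure their endogenous phospho-Y701 and total STAT1, with and without IFNβ. Transfected STAT1 can be phosphorylated simply through overexpression, so a poorly responding variant could look normal in a stimulated lane.

2. Test the wild-type construct before any variant. Such background is not the rule, as STAT1-GFP reports faithfully in U3A and Huh-7 replicon cells. It has been seen in just one fibroblast setting, on blots that were not quantified. What separates these cases remains open, so cell type, tag and DNA dose cannot substitute for a test.

3. Prepare untransfected, control-plasmid and wild-type STAT1 wells, each with and without one hour of IFNβ. Blot phospho-Y701 and total STAT1. The untreated wells reveal how much signal precedes stimulation.

4. Repeat those conditions in IFNAR1-knockout fibroblasts. A resting band found with STAT1 and absent with control plasmid is independent of that receptor. This step only diagnoses the problem.

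5. Require low resting signal and clear induction from wild-type STAT1 in the receptor-bearing cells. This is the most important step, because an assay that barely registers the normal response cannot reliably show its loss.

6. If wild type fails, reduce expression toward that of normal fibroblasts by plasmid titration or weak stable or inducible expression. Repeat steps 3 to 5, because this adjustment has not been shown to eliminate the background.

7. Once wild type passes, run every variant beside it, untreated and treated, at comparable total STAT1. An unstable variant can give a faint phospho band merely because there is less protein.

8. Classify variants from the constructs only under passing conditions. If none can be found, use the endogenous measurements from patient cells, and leave variants without such material unclassified.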